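Whatever falls short of a test's threshold is easily recorded as absent. Antibody staining for the protein LRRK2 works in human immune cells, but normal mouse cells can look just like knockouts, probably because they contain too little for the stain to resolve.

Similarly, mice carrying an inflammation reporter give strongly stained lungs after endotoxin, but can give blank sections after carbon particles. Those lungs are inflamed too, probably below the level that staining reveals.

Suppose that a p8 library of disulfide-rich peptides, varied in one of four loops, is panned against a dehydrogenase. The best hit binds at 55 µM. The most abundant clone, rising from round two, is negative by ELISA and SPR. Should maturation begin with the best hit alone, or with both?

With the leader itself so faint, anything weaker may be invisible. The two assays stand where the stains did, and the abundant clone may be the overlooked responder, probably enriched through multivalent binding. Excluding it could forfeit the greater improvement.

Begin with both, because an early, dominant clone can be the best parent despite two negative assays. Since abundance can also reflect growth, test competition with the confirmed peptide, and pan single-position NNK variants for two rounds. Reject the clone if target-free panning gives the same recovery and preferences. Otherwise, diversify its three untouched loops separately on p8, and only afterwards transfer about ten improved clones to p3.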